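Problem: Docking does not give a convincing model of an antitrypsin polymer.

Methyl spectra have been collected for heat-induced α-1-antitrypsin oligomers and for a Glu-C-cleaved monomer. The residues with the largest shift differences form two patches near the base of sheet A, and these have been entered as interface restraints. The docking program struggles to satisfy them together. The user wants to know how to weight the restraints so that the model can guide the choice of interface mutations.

Likely cause: The restraints may describe the monomer's cleavage site. Glu-C cuts the loop at P5–P4, leaving the strand in sheet A four residues short of full length. This perturbs two groups of methyls at the base of the sheet by up to around 0.3 ppm. Reweighting cannot help if the patches are not contacts, and mutations chosen from such a model would test an interface that may not exist.

Remedy: Rebuild the restraint list against monomer cleaved at P1–P1′ by chymotrypsin.

1. Set aside plenty of labelled antitrypsin, since a large share will be consumed as covalent complex. Try a small digest first, as enzyme activity varies.
2. Add about 2 moles of bovine chymotrypsin for every 3 moles of antitrypsin, and hold at 37 °C overnight.
3. Add an inhibitor cocktail active against serine proteases.
4. Elute from an anion exchanger with 0–1 M NaCl in 20 mM Tris, pH 8.0. Use SDS-PAGE to exclude fractions containing complex or uncut protein, and verify the cut by mass spectrometry.
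5. Measure the oligomers and both monomers in one buffer at one temperature. Using 328 K narrows the oligomer lines.
6. Transfer the existing assignments, taking peaks within 0.05 ppm in ¹H first and allowing larger moves only where the structure supports them.
7. Compute Δδ = √[ΔδH² + (ΔδC/4)²] between the oligomers and each monomer, and map both sets.
8. Delete every restraint whose shift appears with the Glu-C reference but vanishes with the chymotrypsin reference. Valines 145, 173, 311 and 321 are good places to look first.

What to expect: Few restraints, if any, may survive. In that case, do not dock from these shifts. Close agreement shows that the subunits have the inserted conformation, but it constrains their linkage only indirectly, so choosing interface mutations will require other evidence.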